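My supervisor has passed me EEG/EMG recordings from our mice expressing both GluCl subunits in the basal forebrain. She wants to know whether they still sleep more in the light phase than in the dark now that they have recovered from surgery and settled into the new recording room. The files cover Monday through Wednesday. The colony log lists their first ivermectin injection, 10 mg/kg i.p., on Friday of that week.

The recordings ended two days before any ivermectin was given. After Friday's dose I would worry, since 10 mg/kg can itself increase waking and suppress NREM and REM. Interpreting silencing would take channel-free controls and a validated dose, perhaps 5 mg/kg, with 2.5 probably too little. None of that can affect these earlier files. I'll average each mouse's light-phase and dark-phase sleep over the three days, run the ordinary paired comparison, and send her the mean difference with its confidence interval.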